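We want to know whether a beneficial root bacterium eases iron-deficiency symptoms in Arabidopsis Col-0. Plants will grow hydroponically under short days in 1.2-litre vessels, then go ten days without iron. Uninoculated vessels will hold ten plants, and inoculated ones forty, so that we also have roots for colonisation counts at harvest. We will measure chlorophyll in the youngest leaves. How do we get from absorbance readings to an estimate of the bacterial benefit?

The inoculated plants would have 30 ml of solution each, while the uninoculated plants would have 120 ml. The design follows from what that does to the readings.

1. Iron-starved plants stay greener when crowded. Your treatment difference would therefore combine any bacterial effect with a density effect, and even a useless bacterium could look protective.

2. Every inoculated vessel would also be a crowded one, so no calculation could separate the two. Volume per plant and renewal schedule must match.

3. Relief can only be seen if untreated plants yellow clearly, which calls for 100–400 ml per plant. Ten per vessel meets that requirement. Grow the roots for counting in additional vessels.

4. Accumulated manganese and zinc cause part of the chlorosis, and diluting both reduces it. Sulphur starvation reduces it too. Hence iron must be the only nutrient withdrawn.

5. Grow plants for three weeks in Hoagland solution with 25 µM Fe(III)-EDTA, at 23°C with eight-hour days at 200 µmol/m²/s. Then run four groups for ten days, with and without iron, each with and without bacteria, in replicate vessels.

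6. Punch five discs, 0.35 cm across, from the youngest leaves, and shake them in 1 ml of pure acetone in darkness. Read absorbance at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8.

7. The discs cover 5 × π × 0.175², or 0.481 cm². Multiply the concentration by 1 ml and divide by 0.481 cm² to obtain µg/cm².

8. Plants in a vessel share their solution, so average them to one value per vessel.

Finally, subtract the uninoculated mean from the inoculated mean at each iron level. Report the iron-free difference as the benefit under starvation, and subtract the iron-fed difference from it to see how much is specific to deficiency.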